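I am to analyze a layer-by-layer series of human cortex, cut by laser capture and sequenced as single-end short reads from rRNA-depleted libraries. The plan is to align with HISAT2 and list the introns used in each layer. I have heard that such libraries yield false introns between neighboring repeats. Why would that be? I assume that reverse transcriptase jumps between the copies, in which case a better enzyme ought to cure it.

HISAT2 does report these introns, as does STAR. In cortex, suspect junctions take five to eight times the share of spliced alignments with rRNA depletion as with poly(A) selection. The likely cause, though unproven, is scoring: a slightly mismatched, unspliced read fits better when split across two copies. So I shouldn't count on a new enzyme. Nor will canonical motifs, recurrence across layers or annotation protect me, since false junctions can have all three. I'll run EASTR on every alignment to screen flanking similarity and genomic copy number, then list introns from the filtered files.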